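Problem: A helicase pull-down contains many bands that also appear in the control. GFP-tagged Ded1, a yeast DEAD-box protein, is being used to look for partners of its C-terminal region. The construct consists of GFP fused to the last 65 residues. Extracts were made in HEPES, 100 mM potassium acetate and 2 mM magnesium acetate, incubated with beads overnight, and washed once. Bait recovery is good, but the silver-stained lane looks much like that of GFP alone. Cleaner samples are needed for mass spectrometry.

Treat this as ordinary nonspecific binding. DEAD-box baits need special handling when their catalytic core turns over ATP and releases partners during extraction. In that case, it is worth comparing wild-type protein in EDTA, magnesium, and magnesium with nucleotide. This construct contains only the tail. It has no ATPase site to stall and no motif II to mutate, so the existing magnesium buffer is a reasonable choice.

Clear the extract thoroughly by centrifugation and preclear it with plain beads. Shorten binding to about an hour at 4°C, include 0.1% NP-40, and wash three to five times. Move the beads to a fresh tube for the final wash so that proteins stuck to the plastic are left behind. If background persists, raise the salt gradually, remembering that weak specific contacts may also be lost.

Process GFP alone identically and at a similar expression level. Submit replicates of both, rank proteins by enrichment over that control, and test promising ones after RNase treatment to see whether RNA bridges the association.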